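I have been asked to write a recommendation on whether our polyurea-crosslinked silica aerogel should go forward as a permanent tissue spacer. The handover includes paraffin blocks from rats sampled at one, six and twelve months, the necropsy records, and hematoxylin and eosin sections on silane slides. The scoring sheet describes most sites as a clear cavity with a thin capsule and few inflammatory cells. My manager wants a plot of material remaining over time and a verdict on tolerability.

Both answers depend on what those cavities are. This aerogel gets through paraffin processing and cutting, but tends to fall off silane in the early staining baths. If I plot these scores, I may be plotting slide losses and rejecting a durable spacer. Attached cells could have gone with it, so the tolerability verdict could also be too kind.

First I'll check the necropsy records for each implant's presence, size and state. An implant that was whole at retrieval cannot have been resorbed.

The most important job is to have the blocks recut onto egg albumin-coated glass, which can keep the aerogel in position through staining and coverslipping. I must spell that out, since Superfrost or poly-L-lysine would invite the same trouble. Polymethylmethacrylate embedding with plastic slides would hold it too, but the plastic's refractive index hampers microscopy. I'll ask for 5 µm sections with spares, as hard implants can take several tries.

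The backing for albumin is slight, so I want one tissue section and some unimplanted aerogel stained first. I'll look before dewaxing and once the coverslips are on. If material is already missing in the wax, I'll suspect cutting or transfer. If it vanishes later, adhesion failed. Success wouldn't vouch for immunostains, frozen sections or other formulations.

Then I'll arrange rescoring and tell the scorer the coating. The unimplanted piece will show how much color, striation, dark patching and blur belong to the material itself. We can't claim growth into the pores, which are far below optical resolution.

Where a block can't be recut, I'll keep the surrounding tissue scores and enter the implant area and any torn interface as not assessable. No cavity goes into my plot as zero remaining. A thin, quiet capsule is plausible in rats, but my recommendation waits for the new slides.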